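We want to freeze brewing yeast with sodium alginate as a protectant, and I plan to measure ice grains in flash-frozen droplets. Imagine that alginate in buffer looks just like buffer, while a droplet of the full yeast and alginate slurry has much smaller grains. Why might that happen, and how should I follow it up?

An additive can inhibit ice recrystallization with cells while appearing inert without them. Sodium hyaluronate of about 136 kDa does this with 8% sheep red cells, giving grains a little under two-thirds the usual size. Whether alginate and yeast behave that way is something you will need to test.

Even for hyaluronate, nobody has pinned down the cause. Repulsion between negatively charged cells and polymer might drive the polymer toward the ice. Proteins leaking from broken cells might instead cooperate with it, though that has not been tested.

Your missing sample is yeast in buffer, because the yeast could be changing the grains by itself. Compare the full slurry against that, and alginate against buffer. Use your production dose and yeast density, identical freezing and holding conditions, and at least three independent batches per group. Score the ten largest grains in each field, and confirm that an established inhibitor works with and without yeast before accepting any negative.

If alginate reduces grain size mainly in the yeast pair, treat inhibition as a possible route to protection and run your later ice assays with yeast in them.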